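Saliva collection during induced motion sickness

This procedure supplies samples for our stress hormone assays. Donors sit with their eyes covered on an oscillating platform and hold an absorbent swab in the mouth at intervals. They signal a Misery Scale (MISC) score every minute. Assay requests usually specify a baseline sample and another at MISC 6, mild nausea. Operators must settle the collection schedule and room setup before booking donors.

1. Decide first whether vomiting is tolerable. Here it would spoil the sample and could make a donor choke on the swab. Mild nausea can become retching or vomiting within 30 seconds, so there is no dependable time to finish collecting. The scores between 6 and 10 only put symptoms in order.

2. To reduce the risk, stop at the first score of 5 or higher, before nausea. Choose 4 when avoidance outweighs data collection. Neither cutoff has been validated, so collect after stopping and keep the mouth empty during motion.

3. Have donors signal every change at once, because the entire escalation can pass between prompts.

4. If the assay requires 6, treat vomiting as expected. For single visits, multiply donor numbers by 0.06 and 0.25. Forty donors means roughly two to ten retching or vomiting. Base consent and cleaning on ten. Under strong motion, almost all donors will reach 6 within an hour.

5. Never add time on the strength of a flat trace or forecast. Standard accumulation models settle towards a plateau and miss sudden rises. Fit MISC = a·t^b to each donor's scores against time t. A b above 1 marks acceleration, where forecasts are worst, but a smaller b does not show that continuing is safe.

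6. Describe susceptibility from early symptoms, which avoids provoking nausea for that purpose. Divide final MISC by exposure time for steady rises. Model fits through MISC 3 can be informative, whereas fits ending at 2 say little.

7. Pilot the procedure and log recovery, since a record ending with the motion hides later vomiting. Count cases per donor and per visit, and lower the cutoff if necessary. No cases among n donors still allows a risk near 3/n. Local checks matter because these rough rates rest on limited evidence, mainly for susceptible young men moved fore and aft without vision.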